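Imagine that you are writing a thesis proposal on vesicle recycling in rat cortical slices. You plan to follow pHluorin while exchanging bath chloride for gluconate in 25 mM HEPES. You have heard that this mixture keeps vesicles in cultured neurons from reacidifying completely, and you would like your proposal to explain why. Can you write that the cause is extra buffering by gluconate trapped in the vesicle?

No, you can offer that only as one candidate, alongside gluconate's permeability and an action on the glutamate transporter.

Here is what you can write without qualification. In mouse hippocampal cultures at room temperature, glutamatergic vesicles retrieved in gluconate with 20 to 25 mM HEPES fail to regain their resting acidity. Take HEPES down to 5 mM and they get all the way there. They also get there in methanesulfonate with the full 25 mM. With either substitute, they acidify more slowly than normal.

You can see why your sentence is tempting. In gluconate, the amount of HEPES really does limit acidification. But that tells you what HEPES contributes, without telling you what gluconate contributes.

For your slices, treat the plateau as something to anticipate and check. Equal HEPES in both baths won't protect you, since normal chloride copes with that load. So propose gluconate in 5 mM HEPES and methanesulfonate in 25 mM, each with its own chloride control. Credit chloride only with what both show, and call buffering a possible explanation.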